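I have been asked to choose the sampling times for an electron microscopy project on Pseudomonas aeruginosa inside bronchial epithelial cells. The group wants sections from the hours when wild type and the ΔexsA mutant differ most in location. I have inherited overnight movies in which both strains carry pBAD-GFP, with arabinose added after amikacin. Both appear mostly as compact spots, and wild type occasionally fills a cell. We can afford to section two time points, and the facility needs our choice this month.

The times depend on when wild type spreads through the cytoplasm, and these movies may misrepresent that. Arabinose can reduce type III secretion and spread in bacteria carrying pBAD-GFP. The mutant lacks the secretion system and stays in vacuoles anyway, so the shared label tends to narrow the very gap I am looking for. Normal brightness, viable counts or host death would not reassure me. Constitutive GFP is no solution, because killed bacteria stuck to cells stay green.

The evidence covers one background and one construct, so I cannot apply a correction factor. I need a pilot. I will image wild type with pBAD-GFP and, separately, with GFP driven by a type III secretion promoter, comparing the fraction of invaded cells with spread. I will also grow wild type with and without pBAD-GFP, each with and without arabinose, trigger secretion with 2 mM EGTA, and run precipitated supernatant proteins on a gel, normalized to culture density.

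If both spread and secretion are preserved, the old movies will do. Otherwise I will repeat them as follows.

1. I will give wild type the secretion reporter and no arabinose. Only ΔexsA keeps pBAD-GFP, since it cannot activate that reporter.
2. I will infect at a multiplicity of 10 and switch at 3 hours to medium with 200 µg/mL amikacin and propidium iodide.
3. At 3.5 to 3.75 hours, I will bring the mutant wells to 1% L-arabinose from a 10% stock.
4. I will image hourly from 4 to 20 hours, scoring location in invaded cells that exclude propidium iodide and ignoring brightness differences between promoters.

Then I can choose the two hours with the widest gap and enough living cells to section. My curve will describe only wild type expressing the system, so I should warn the group that sections may reveal vacuolar bacteria the reporter missed. Inside/outside antibody staining of parallel fixed wells would show us those beforehand.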